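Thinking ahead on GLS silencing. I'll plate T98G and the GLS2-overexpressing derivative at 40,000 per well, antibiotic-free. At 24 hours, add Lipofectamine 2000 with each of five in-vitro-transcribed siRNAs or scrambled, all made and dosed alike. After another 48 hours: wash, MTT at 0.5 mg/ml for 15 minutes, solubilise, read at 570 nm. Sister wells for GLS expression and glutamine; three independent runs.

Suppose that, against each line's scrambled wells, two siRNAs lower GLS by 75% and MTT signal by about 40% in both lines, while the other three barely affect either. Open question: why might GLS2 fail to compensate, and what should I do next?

MTT signal reflects cell number multiplied by each cell's rate of dye reduction, largely through NAD(P)H. Lipid toxicity could lower it, as could an interferon response to the 5′-triphosphates on in-vitro-transcribed RNA. If GLS were irrelevant, however, losses should be shared with scrambled or scattered among sequences regardless of knockdown. Stress would have to cost an extra 40% in precisely the two effective siRNAs while sparing three identically prepared ones, which is unlikely.

GLS loss could also lower dye reduction per cell, so 40% less signal need not mean 40% fewer cells. Glucose supplies much of the reducing power, making slower growth a likely contributor. Either way, GLS2 has failed to prevent the effect.

The likeliest reading is therefore a real GLS requirement that this level of GLS2 does not replace. GLS2 may contribute too little activity, given its different kinetics and regulation, or may be incompletely delivered to mitochondria. Its overexpression may also have altered baseline GLS or growth, which normalising to each line's scrambled wells conceals. Next, compare the unnormalised values, confirm that GLS2 protein is mitochondrial and survives both siRNAs, and measure glutaminase activity or labelled glutamine conversion to glutamate in both lines. Then attempt rescue with dimethyl α-ketoglutarate and siRNA-resistant GLS, counting cells alongside MTT. If flux falls in both lines and α-ketoglutarate rescues, GLS2 is supplying too little carbon. If GLS2 maintains flux yet growth falls, a GLS-specific role becomes likelier, testable with catalytically inactive GLS.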